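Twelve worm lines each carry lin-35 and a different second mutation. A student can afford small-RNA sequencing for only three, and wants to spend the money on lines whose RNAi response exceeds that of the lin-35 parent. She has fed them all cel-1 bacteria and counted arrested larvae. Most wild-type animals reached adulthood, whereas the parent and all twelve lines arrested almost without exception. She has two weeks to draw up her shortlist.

1. Most people would first try 50%, 25% and 10% RNAi food. How could that spoil the shortlist?

The parent may barely exceed the arrest threshold, so even enhanced lines could escape at those doses and be discarded.

2. What should she try?

She should test the parent on 100%, 85%, 75%, 67% and 50%, made with density-matched vector culture. This also checks the steepness, for which evidence is limited.

3. Which lines merit sequencing?

She should choose those clearly exceeding both single mutants, plated together, at the strongest mixture giving roughly 5–20% lin-35 arrest.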